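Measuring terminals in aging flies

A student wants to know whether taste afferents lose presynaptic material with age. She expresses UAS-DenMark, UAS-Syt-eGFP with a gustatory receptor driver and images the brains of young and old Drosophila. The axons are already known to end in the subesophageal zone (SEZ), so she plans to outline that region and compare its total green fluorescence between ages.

This reporter can produce green SEZ staining unrelated to the driver, so a regional total may combine real terminals with background. Neither a specific driver nor more brains separates them. Cross the stock to flies lacking Gal4, and process progeny of each age alongside the experimental flies with identical settings. Measure only signal that follows the afferents and clearly exceeds the range in age-matched controls. Until then, withhold claims about terminal loss. The artifact is known only qualitatively, and blank controls would dismiss it for this stock.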